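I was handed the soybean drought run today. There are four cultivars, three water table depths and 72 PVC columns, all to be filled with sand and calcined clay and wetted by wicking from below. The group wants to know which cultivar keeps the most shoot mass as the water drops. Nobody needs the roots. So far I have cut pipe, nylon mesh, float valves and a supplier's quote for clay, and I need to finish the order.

I'll add polyethylene tubing for every column, borders included, leaving the bottoms open so the mix meets the mesh. Skipping it is tempting with no roots to extract, but soybean can turn out stunted and shallow-rooted in unlined pipe, which would compromise my controls. That is known from just one system, without an explanation. Still, I'd want replicated lined and bare columns to match in shoot mass and root depth before going without.

I also need to grow plants to maturity in this particular clay first. Good wicking won't rule out leaf necrosis or early death.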